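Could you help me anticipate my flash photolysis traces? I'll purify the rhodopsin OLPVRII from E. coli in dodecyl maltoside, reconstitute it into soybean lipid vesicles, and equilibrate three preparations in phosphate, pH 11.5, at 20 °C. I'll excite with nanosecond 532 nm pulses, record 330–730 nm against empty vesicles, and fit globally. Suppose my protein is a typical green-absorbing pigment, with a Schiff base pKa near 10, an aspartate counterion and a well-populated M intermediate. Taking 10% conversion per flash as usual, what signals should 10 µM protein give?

Expect very weak traces, with a bleach of roughly 1–1.5 milliabsorbance units in a 1 cm path, about thirty times smaller than the usual signal. At pH 11.5, most of your protein will have lost its Schiff base proton before the flash and will barely absorb at 532 nm.

You are 1.5 units above the pKa, so the protonated fraction is 1/(1 + 10^1.5), or about 3%. The other 97% will absorb near 360–380 nm, and the sample should look pale yellow or nearly colourless. Vesicles will not protect it once the pH has equilibrated.

Your 10% conversion therefore applies to only about 0.3 µM of green-absorbing pigment, giving 0.03 µM cycling protein. With a rough extinction coefficient of 45,000 per molar per centimetre, the maximum bleach is about 0.0014, compared with 0.045 for fully protonated protein. Any M rise near 400–410 nm would be around 0.001 or less, on top of vesicle scattering and absorption by the deprotonated pigment. M may also decay slowly if reprotonation depends on protons from solution.

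Averaging could recover these signals, but a global fit would probably resolve the smaller components poorly, and its rates would describe a minority population under strongly alkaline conditions. Subtracting empty vesicles cannot restore the missing amplitude.

I would run fresh samples at about pH 7.5. Resting deprotonation there is only about 0.3%, which is negligible, and a typical aspartate counterion will still be ionised and able to accept the proton. Confirm the green absorption band before flashing. You should then see a bleach of up to roughly 0.04–0.05 near the pigment's maximum and an M signal of roughly 0.02–0.04, typically rising over microseconds and decaying over milliseconds or longer.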